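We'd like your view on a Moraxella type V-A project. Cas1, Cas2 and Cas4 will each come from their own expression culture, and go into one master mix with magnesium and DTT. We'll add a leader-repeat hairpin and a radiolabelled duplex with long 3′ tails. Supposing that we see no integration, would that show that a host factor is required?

It wouldn't. Your mix exposes a processing enzyme to its downstream partner before any processing is done. Partners that cooperate in one system can interfere in another, possibly through direct binding or by hiding the substrate. If Cas1 prevents the tails from being shortened, you could spend months hunting a factor that doesn't exist.

With separately purified Francisella type V-A proteins, Cas1 switches Cas4 off, and untrimmed DNA gives no detectable integration. For Moraxella that is only a suspicion, since some type I Cas4 proteins need Cas1.

Test both orders. Beside your master mix, incubate the duplex with Cas4 alone, starting near 5 µM for 30 minutes at 18 °C, before adding Cas1, Cas2 and target. Also compare cleavage with and without 1 µM Cas1. If Cas1 is the obstacle, shortening should vanish in its presence.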